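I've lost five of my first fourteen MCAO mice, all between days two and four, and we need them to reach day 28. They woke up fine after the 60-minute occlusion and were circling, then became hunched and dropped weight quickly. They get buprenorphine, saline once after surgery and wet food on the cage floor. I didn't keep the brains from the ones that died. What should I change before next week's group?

My best bet is dehydration and starvation, since mice this impaired often can't feed themselves even from the floor. Swelling from large infarcts comes next, then pneumonia.

1. Support them through day seven. Give 0.5 ml warm saline subcutaneously twice daily, offer fresh mash and gel (introduced before surgery), and slowly syringe-feed poor eaters, letting them swallow. Keep half the cage on a warming pad.
2. Check weight, temperature and behaviour twice daily, and agree humane endpoints with your vet. Review the buprenorphine too, because prolonged dosing can suppress eating.
3. Limit the injury. Match filament size to body weight, use a short coating (about 1.5 mm), stop advancing at the flow drop and confirm reperfusion. Spare the external carotid if your approach allows, as ligating it can impair chewing.
4. Necropsy every loss and keep the brain. An empty stomach with a modest infarct suggests feeding failure, a swollen hemisphere with midline shift suggests oedema, and consolidated lungs suggest pneumonia, which needs your vet's advice on antibiotics. Look for blood at the skull base too.

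Compare your existing records now: worse day-one scores in the five that died would suggest larger strokes. In C57BL/6 mice, closing the common carotid can extend infarcts into the hippocampus and thalamus. This varies between labs, so check posterior sections. If they're infarcted, try leaving it open and temporarily tying the pterygopalatine artery to limit collateral flow, though this means entering through the external carotid. If you find massive infarcts, or losses continue despite feeding, pilot 30 to 45 minutes. Give every group the same care, as it affects outcome.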